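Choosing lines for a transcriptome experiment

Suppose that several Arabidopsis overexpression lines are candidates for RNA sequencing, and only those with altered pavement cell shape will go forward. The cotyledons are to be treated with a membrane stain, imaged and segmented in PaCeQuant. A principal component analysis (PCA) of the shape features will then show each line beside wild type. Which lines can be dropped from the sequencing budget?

Measure any line resembling wild type by hand before dropping it. PaCeQuant often returns smaller, less lobed cells than hand sampling, and extra lobing can disappear in its PCA, perhaps through segmentation errors, perhaps through sampling differences and the PCA itself. With genotypes concealed, trace every in-focus cell touching a diagonal across each image. Test circularity (4π × area / perimeter²) and solidity (area / convex hull area) separately; lower values generally mean more lobing. Drop a line only when its confidence intervals, with plants as replicates, exclude a meaningful change.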